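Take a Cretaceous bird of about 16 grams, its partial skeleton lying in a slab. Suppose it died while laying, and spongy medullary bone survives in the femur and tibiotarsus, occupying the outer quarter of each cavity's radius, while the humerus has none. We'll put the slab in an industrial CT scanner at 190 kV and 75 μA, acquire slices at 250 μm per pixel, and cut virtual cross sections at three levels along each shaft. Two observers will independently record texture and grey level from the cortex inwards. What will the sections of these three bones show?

I need the dimensions first. A 16 gram bird would have leg shafts roughly 1–1.5 mm wide, with a cavity radius around 0.4–0.5 mm. The medullary layer would then be about 100–125 µm thick, with individual struts much finer. At 250 µm per pixel, the whole shaft spans only four to six pixels and the layer about half of one. Recognising it would take several pixels.

CT identification works in large bones, or fresh ones where mineral contrasts with soft marrow. Here the pores probably contain sediment or cement with attenuation similar to bone. Each boundary pixel will mix cortex, medullary bone and infill, so differences in filling or crushing could outweigh the real difference from the humerus. Two observers could agree on the same blur.

I expect all three bones to appear as small, blurred rings or spots, with no resolvable spongy texture and no reliable distinction between legs and humerus. Even the humerus may show an inward grey gradient resembling a lining. That would say nothing about laying. I would use micro-CT or synchrotron imaging at roughly 5 µm or finer, or thin sections if sampling is permitted.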